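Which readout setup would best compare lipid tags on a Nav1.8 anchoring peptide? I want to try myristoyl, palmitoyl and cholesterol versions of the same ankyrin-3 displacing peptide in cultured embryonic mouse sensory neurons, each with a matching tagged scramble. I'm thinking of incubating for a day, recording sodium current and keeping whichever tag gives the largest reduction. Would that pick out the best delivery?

Treating and then recording unstimulated cells could make every tag look useless, since even well-delivered peptide doesn't detectably reduce conductance in those neurons. The reduction, around a third, emerges with cAMP stimulation. Incubate each version at 30 µM for 24 hours, and finish with 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before whole-cell recording. Measure maximum conductance in 500 nM tetrodotoxin, pairing each version with its own scramble, stimulated alike on the same day. Choose your tag by the percentage reduction under those conditions.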